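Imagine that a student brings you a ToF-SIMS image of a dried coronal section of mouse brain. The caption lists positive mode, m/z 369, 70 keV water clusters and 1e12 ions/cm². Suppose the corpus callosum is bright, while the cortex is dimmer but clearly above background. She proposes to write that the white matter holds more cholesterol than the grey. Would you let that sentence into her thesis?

Look first at which beam made the picture. You would worry about dark grey matter with 70 keV Ar/CO2, which in such images nearly loses it in the cerebellum and gives fewer counts than the rougher 40 keV C60. You would also worry with C60, which misses grey matter in some laboratories.

But she used water clusters, which best reflect the white-to-grey concentration ratio, and her cortex is plainly visible. The contrast also makes biological sense, because myelin is rich in cholesterol. Her reading is right, so tell her to keep the sentence.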